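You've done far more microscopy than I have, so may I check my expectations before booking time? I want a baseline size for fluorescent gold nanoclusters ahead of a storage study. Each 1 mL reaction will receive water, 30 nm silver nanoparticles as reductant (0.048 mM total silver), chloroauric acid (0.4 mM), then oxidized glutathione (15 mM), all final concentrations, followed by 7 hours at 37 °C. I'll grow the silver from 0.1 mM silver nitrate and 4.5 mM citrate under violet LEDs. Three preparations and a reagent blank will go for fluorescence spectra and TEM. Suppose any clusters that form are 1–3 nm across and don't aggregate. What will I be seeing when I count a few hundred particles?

I start from what TEM responds to: any dense speck, whether gold, silver or silver chloride, fluorescent or not. Could I be counting shrunken silver particles? Oxidizing 0.048 mM silver takes only 0.016 mM Au(III), so there is a 25-fold excess, and metallic silver should largely disappear. Even if every particle left a remnant, each starts with roughly 800,000 atoms, enough to reduce gold for about a thousand 2 nm clusters. Silver alone reduces only 4% of the gold, but the roughly 2 mM carried-over citrate and the disulfide supply further reducing power. Cluster yield would have to be tiny for remnants to matter.

What would I see if no clusters formed? I would expect sparse, larger gold or silver chloride debris in a dried glutathione film. Leftover gold complexes could also be reduced into specks by the beam, and Au(I) thiolates can luminesce, so fluorescence alone wouldn't exclude that. However, those specks would tend to appear and grow during viewing, whereas existing clusters should be there in the first low-dose frame. I would check that on fresh areas, including a silver-free blank containing gold and citrate.

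So I expect you will be counting mostly gold-rich nanoclusters, seen as faint, separate dots of 1–3 nm, with silver remnants contributing negligibly. I would use thin carbon, dilute or desalt to thin the glutathione film, and tally occasional large objects separately. That gives a reasonable baseline for core size, with some undercounting near 1 nm, where contrast is poor.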